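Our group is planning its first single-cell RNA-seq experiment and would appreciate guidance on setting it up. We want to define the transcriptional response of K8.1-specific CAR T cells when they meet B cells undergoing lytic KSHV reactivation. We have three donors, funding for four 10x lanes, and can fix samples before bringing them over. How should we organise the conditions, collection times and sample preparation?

I'd use 10x Flex, which accepts fixed cells and lets you multiplex barcoded samples within each lane. It is probe based, so order custom probes for the CAR and key KSHV transcripts early.

- For each donor, run CAR cells with lytic targets, CAR cells with latent targets, CAR cells alone, and control T cells with lytic targets. An irrelevant CAR is the best control, though untransduced cells will do.
- Add CAR cells with purified virions alone, matched by qPCR to the lytic coculture supernatant. Released virions carry K8.1 and might trigger the CAR themselves. If they do, report the coculture signature as a response to cells, virions or both.
- Collect at 6 and 24 hours to capture early activation and the later effector programme. That gives 30 samples, or seven to eight per lane with a 16-barcode kit. Spread donors and conditions across lanes, aiming for 5,000 to 8,000 cells each.
- Induce targets about 48 hours beforehand, wash out the inducer, and coculture at 1:1. Doxycycline-inducible RTA is preferable if available, because residual TPA or butyrate alters T cell transcription.
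- Gently break up conjugates with EDTA and fix promptly using the 10x protocol. Aim for a million cells per sample at over 80% viability, and confirm that your biosafety office accepts the fixation before transport.

Run a flow pilot first for surface K8.1 and T cell CD69 or CD137, since poor reactivation could leave you sequencing mostly bystanders. Include virion-only wells for CAR and control cells, and confirm cell recognition by specific killing of lytic targets. Analyse the sequencing by pseudobulk, with donors as replicates.

If you need TCR clonotypes, choose 5′ chemistry with fresh, hashtagged cells and one time point.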